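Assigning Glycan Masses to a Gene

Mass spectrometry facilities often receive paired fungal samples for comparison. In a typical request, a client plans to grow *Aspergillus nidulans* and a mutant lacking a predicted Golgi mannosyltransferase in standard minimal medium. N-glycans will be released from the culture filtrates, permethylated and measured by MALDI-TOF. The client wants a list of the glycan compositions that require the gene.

The most consequential choice precedes the spectrometer: the parent must be grown under conditions in which it makes the product. Minimal medium contributes no foreign glycans, but it can leave a pathway unused. Wild-type *A. fumigatus*, for example, produces detectable Och1-dependent glycans in Sabouraud broth, while in minimal medium it resembles the deletion mutant. Mass accuracy cannot compensate for a missing analyte.

1. Culture each strain in minimal medium, Sabouraud broth and preferably another complex medium. One litre of Sabouraud contains 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, adjusted to pH 5.6. Three days at 37 °C is a starting point that has not been optimised.
2. Where possible, include the mutant carrying the gene under a constitutive promoter such as *gpdA*. This reveals what the enzyme can make, though perhaps in unnatural amounts.
3. Draw all cultures in a given medium from one batch, and acquire a spectrum from identically processed sterile medium. Contaminating hexose polymers can otherwise be mistaken for fungal products.
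4. Release glycans from total secreted protein, because an individual protein may not carry the modification.
5. Run Man5GlcNAc2 to Man9GlcNAc2 standards, and extend acquisition well above the largest.
6. List the ions found in the parent, missing from both mutant and blank, and recovered in the complemented strain.
7. Test these assignments by mannosidase digestion. Mannose and galactofuranose add the same mass, so an extra hexose does not prove an outer chain.

An empty list needs interpretation. Additional ions in the constitutive strain alone indicate a competent enzyme that the chosen media probably fail to induce. Identical spectra from all three strains call for expression measurements and a search for redundant transferases.

Support for the Sabouraud effect comes from a single gene in one strain background. For another species, the media pilot determines which conditions are informative.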